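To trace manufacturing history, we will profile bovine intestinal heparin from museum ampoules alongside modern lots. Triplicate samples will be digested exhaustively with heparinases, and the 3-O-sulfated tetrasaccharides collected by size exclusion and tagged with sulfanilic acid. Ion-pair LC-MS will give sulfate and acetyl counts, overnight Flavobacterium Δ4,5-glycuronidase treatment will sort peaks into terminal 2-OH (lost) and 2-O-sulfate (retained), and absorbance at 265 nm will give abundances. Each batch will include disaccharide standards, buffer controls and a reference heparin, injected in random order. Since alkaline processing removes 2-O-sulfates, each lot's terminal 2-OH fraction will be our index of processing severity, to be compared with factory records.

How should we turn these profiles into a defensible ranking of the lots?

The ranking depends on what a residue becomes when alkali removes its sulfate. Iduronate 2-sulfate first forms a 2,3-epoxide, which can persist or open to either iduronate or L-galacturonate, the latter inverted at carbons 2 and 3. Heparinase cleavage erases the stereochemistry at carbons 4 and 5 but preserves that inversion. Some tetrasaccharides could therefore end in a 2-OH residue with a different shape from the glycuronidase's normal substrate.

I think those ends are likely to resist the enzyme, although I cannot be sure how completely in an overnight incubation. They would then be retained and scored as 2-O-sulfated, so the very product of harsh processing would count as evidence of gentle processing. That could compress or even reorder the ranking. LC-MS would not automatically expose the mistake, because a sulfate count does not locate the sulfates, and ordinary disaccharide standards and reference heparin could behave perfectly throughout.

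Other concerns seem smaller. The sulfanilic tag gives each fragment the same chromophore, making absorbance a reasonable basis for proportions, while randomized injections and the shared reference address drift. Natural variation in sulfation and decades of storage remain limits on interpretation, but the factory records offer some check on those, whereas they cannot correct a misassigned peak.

The same doubt reaches further, because nothing here shows that the enzyme cleaves even undamaged 2-OH ends on these tetrasaccharides. Does survival tell us anything about the sulfate? Chemistry alone cannot answer that. Experimental results with the enzyme on 3-O-sulfated tetrasaccharides, though still sparse, suggest that many with a free 2-OH, perhaps most, survive while standards digest completely. Low 6-O-sulfation in bovine heparin may contribute. A retained peak is therefore unassigned, and need not reflect either sulfation or alkali damage.

I would treat a parallel aliquot with Δ4,5 2-O-sulfatase alone, beside an untreated one. Call a peak 2-O-sulfated when it shrinks and a product 80 Da lighter grows at another retention time, whether or not glycuronidase can cleave that product. Unchanged peaks are probably 2-OH, and any that also survived glycuronidase reveal the undercount.

Rebuild the index from those assignments and confirm that it rises in an alkali-treated modern lot. Then rank, with ties where triplicates overlap, before consulting the records.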